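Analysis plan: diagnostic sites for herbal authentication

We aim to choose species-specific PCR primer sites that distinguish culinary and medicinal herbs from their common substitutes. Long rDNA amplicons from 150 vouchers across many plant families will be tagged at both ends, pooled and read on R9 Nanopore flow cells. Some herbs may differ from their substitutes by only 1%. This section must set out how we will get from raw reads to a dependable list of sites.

Noisy reads can be assigned to the wrong specimen despite well-separated dual tags, and consensus calling does not make loose assignment safe. For Peperomia rDNA in broad R9 pools, with 15-base tags at least ten apart, four edits instead of two raises error from roughly 0.2% to 2%. A similar penalty here would swamp our diagnostic differences, so we will settle assignment first.

We will demultiplex the first run at two, three and four edits, requiring both tags. At each setting, we will measure the share of reads in unused pairs or wrong taxa, and compare equal-depth consensuses with Sanger sequences from several vouchers. Two edits will be the default, with three permitted if neither measure rises.

Each voucher will need at least 30 reads after quality and length filtering, with 100 or more planned. Repeated subsampling of deep reference vouchers will show where accuracy levels off, and shortfalls will be met by further sequencing.

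We will then align the accepted consensuses and select sites that are consistent within each herb and absent from its substitutes.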